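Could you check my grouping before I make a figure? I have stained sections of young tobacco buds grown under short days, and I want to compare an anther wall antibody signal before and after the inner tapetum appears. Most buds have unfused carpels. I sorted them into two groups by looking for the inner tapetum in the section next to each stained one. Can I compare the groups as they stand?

Yes, go ahead with those groups. Trouble arises when anther stage is inferred from the carpels, which close so slowly that they remain unfused both before and after the inner tapetum appears. You identified that layer directly in an adjacent section of each bud, so carpel timing never entered your assignments.

Measure the signal with the same imaging settings throughout, subtract background, and average the sections to get one value per bud. Then compare the two groups, accounting for buds that share a plant. The open carpels give you no reason to relabel anything.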